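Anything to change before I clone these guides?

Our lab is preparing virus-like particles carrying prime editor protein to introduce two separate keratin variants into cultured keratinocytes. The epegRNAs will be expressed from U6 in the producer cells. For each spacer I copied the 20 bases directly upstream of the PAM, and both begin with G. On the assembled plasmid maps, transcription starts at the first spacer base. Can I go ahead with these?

Yes, clone them as they are.

Spacer design for particles needs extra thought when the protospacer starts with A, C or T. People commonly put a G in front to suit U6, which lengthens the spacer to 21 nucleotides. That overhang probably makes the guide load less well, and with only a short pulse of editor it can reduce editing severalfold at some loci. The remedy in those cases is to stay at 20 by keeping the original first base or swapping it for G.

Both of your protospacers already start with G, and your maps put that base at the transcription start. You therefore have the start U6 prefers, a full match to the target and a length of 20, all in the ordinary design. There is nothing to trim or substitute, and removing the natural G would only leave you with 19 bases.

Verify the finished plasmids as you normally would, make the particles and test several doses in replicate. Harvest at roughly three days and report the share of aligned reads that have the intended edit and no indel.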